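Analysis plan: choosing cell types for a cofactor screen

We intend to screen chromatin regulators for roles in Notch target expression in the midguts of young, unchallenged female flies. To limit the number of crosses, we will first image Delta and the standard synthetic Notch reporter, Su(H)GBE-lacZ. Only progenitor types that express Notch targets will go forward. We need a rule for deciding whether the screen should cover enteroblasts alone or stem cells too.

The decision on stem cells will rest on E(spl)mβ-lacZ with a Notch knockdown control. Su(H)GBE-lacZ leaves these cells blank although they express E(spl)mα, mβ and m3 under Notch control. Using it as the entry test would exclude a relevant cell type before screening began.

1. We will stain E(spl)mβ-lacZ midguts with anti-Delta (DSHB, 1:300) and anti-β-galactosidase (Cappel, 1:6,000). We expect strong labelling of enteroblasts and much fainter labelling of stem cells.

2. Stem cells will be identified in the Delta channel. With this construct, reporter positivity alone does not identify an enteroblast.

3. Reporter-free guts will be stained in parallel and imaged at identical settings to establish background. Scoring will include stem cells that have no bright neighbour, to exclude spillover.

4. We will test Notch dependence using RNAi under a temperature-controlled progenitor driver. Crosses will be kept at 18°C, and 3- to 5-day-old adults will spend 7 days at 29°C. Controls lacking the RNAi will receive the same shift.

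5. We will check whether the faint signal is lost. Signal remaining after effective knockdown will not count as Notch activity. Knockdown produces stem-cell-like tumours, and our interpretation will acknowledge that their cells differ from normal stem cells in state and neighbours.

6. Staining will be recorded as strong, faint or undetected. Faint staining may represent continuous low activity or past pulses retained by stable β-galactosidase. We will therefore describe it as Notch-dependent expression once validated, and will not allocate screening effort by intensity ratios.

7. Su(H)GBE-lacZ will remain the readout for loss of enteroblast-level signalling, a job it does well.

If the stem cell signal exceeds background, occurs away from bright cells and disappears with Notch RNAi, the screen will cover both cell types. Otherwise, we will examine an endogenous target with and without Notch before dropping the stem cell arm.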